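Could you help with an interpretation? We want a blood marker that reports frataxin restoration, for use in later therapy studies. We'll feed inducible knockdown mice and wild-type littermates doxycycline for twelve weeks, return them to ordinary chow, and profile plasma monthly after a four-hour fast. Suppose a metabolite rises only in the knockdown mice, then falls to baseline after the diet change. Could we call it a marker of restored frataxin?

Not from that alone, because your way of bringing the protein back also takes a drug away. When a drug strains the very system that a deficiency has weakened, its effects may show only in deficient animals. A signal of that combined strain will rise and fall on cue, while staying flat in healthy controls.

Here the shared system is the mitochondrion, whose translation doxycycline inhibits. Your metabolite might fall because vulnerable mice are off the antibiotic. It could even come from heart or muscle, where frataxin can stay low for weeks after withdrawal. You would then be judging therapies by a marker that doesn't track their target. This interaction is only inferred, and findings differ between laboratories, so test it before committing to the marker.

The test is to restore frataxin without stopping doxycycline. Use an AAV carrying an shRNA-resistant cDNA, at a dose piloted to approach normal levels in the target tissues while sparing the heart from excess. Randomize affected mice to that or empty vector, and run withdrawal alongside. Give some healthy mice the vector too, since its toxicity could shift plasma metabolites. Pair the blood samples with tissue frataxin at baseline, early on and at about twelve weeks. Advance the metabolite if it falls as frataxin rises in mice still eating medicated chow.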